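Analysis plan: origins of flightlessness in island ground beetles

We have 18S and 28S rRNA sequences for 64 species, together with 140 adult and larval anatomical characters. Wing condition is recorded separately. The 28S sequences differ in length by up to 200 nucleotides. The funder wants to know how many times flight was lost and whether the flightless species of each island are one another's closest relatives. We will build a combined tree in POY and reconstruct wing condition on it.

We will fix every rRNA position whose homology secondary structure establishes, and let POY optimize only the remainder. With whole fragments unaligned, nucleotides can shift to fit the anatomical tree, even under equal costs. Flightless beetles often converge in body form, so hidden molecular conflict could turn several losses into one.

1. We will align to structural templates within tribes and then across them, fold unclear regions in RNAalifold, and confirm stems by compensatory substitutions.
2. Regions aligned confidently across all species will keep their gaps and enter as prealigned data, with equal costs and gaps as a fifth state.
3. Each variable loop, expanding stem or slipped pairing will enter as its own unaligned fragment. Variable stem tips will join their terminal loops.
4. Presence of a helix will count as one character. Alternative structures and insertions in different helices will occupy separate fragments. Nucleotides of novel helices without counterparts will be excluded.
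5. All partitions will be searched together, with anatomy weighted one.
6. Other costs will apply only to ambiguous fragments, with anatomy weighted by molecular tree length under that scheme divided by its length under equal costs. We will choose the scheme minimizing (combined length − sum of separate partition lengths) / combined length.
7. We will report Bremer support, because fragment resampling is not comparable with site resampling. Neither captures alignment uncertainty.

We will count losses on the resulting trees, then on trees from fixed sites, all molecules, anatomy alone and an unconstrained combined search. We will also try another anatomical matrix if one is available. A count will be suspect if it depends on strong molecular clades vanishing as implied alignments change. Shorter unconstrained trees will receive no preference, since freedom lowers cost.

Evidence for this procedure is limited and concerns stability, not accuracy. Structural mistakes become fixed, and anatomy can still influence the ambiguous fragments.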